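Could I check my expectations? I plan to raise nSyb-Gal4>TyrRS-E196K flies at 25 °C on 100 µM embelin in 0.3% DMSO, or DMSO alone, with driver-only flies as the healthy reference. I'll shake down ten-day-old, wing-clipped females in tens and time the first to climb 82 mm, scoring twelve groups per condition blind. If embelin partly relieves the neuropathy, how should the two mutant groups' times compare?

Flies knocked to the bottom of a vial reflexively climb, and their speed depends on how well their nerves and muscles work together. Clipping the wings makes them cover the distance on foot. With nSyb-Gal4 expressing the mutant synthetase throughout the nervous system, impaired flies should take longer to reach the line, so improvement will appear as a shorter time.

Timing the first of ten means you are measuring the best climber in each group. Could that hide a rescue? It could if some untreated mutants were essentially normal, or if embelin helped only the weakest flies. But every mutant carries the same driver and transgene, and age, sex and temperature are matched, so I'd expect the deficit and any relief to shift the group broadly, including its fastest member. Taking the first of ten also favours good climbers equally in every condition. Both mutant groups get the same DMSO and clipping, so those shouldn't create a difference between them either.

If embelin partly relieves the neuropathy, then, the treated mutants should reach 82 mm sooner on average than the mutants on DMSO alone, while still taking longer than the healthy reference. From shortest to longest time, the order should be driver-only flies, embelin-treated mutants and vehicle-treated mutants. Individual groups may overlap, and I couldn't predict the gap in seconds without knowing how strong the rescue is.

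Treat each group of ten as one replicate, averaging any repeat climbs, so you have twelve values per condition. Compare the two mutant groups directly and report the difference with its confidence interval. You can also divide the time saved by the gap between vehicle-treated mutants and driver-only flies. For a partial rescue, that fraction should lie between zero and one.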